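A flow cytometrist would naturally assume that a high-affinity antibody finds every copy of its receptor. Yet the immune receptor Siglec-1 grips sugars on its own cell, and these hide it from one such antibody. Clip off the sugars and staining rises, while staining with a second antibody hardly moves.

The receptor was there all along. Whenever a molecule's partners differ between samples, a change in access can pass for a change in amount. Let's take that into plants.

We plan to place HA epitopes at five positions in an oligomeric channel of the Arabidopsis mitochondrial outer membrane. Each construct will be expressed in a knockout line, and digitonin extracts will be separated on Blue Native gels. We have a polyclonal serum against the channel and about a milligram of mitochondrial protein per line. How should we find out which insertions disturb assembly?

You'll be tempted to blot with the serum and look for the top band. But assembly states differ precisely in their partners. Adjacent subunits could shield epitopes much as the sugars do, and an insertion could spoil the ones left showing. You would then call an assembled channel broken.

With a bacterial porin, a polyclonal can miss a tagged mutant's full-size complex while clearly showing a smaller form, and the tag antibody can miss it too. Masking is unproven there, and for our plant channel the whole problem is only a suspicion.

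We have no enzyme that clips away neighbours and preserves the complex, so we borrow the second probe. Blot each extract twice, once for the channel and once for HA, titrating both antibodies on native blots beside wild type and knockout. Then measure channel activity in bilayers, with knockout material as the control. A specific full-size band on either blot means that some complex forms. Call assembly impaired only when both show smaller forms alone and activity changes to match.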